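How can a test be negative when the event really happened?

After a single toxic dose, a mouse may leak heart proteins into its blood while looking well. Days later, when it sickens, levels can be normal again, probably because leakage has eased and the proteins clear quickly. Blood taken then conceals the injury.

Blood cells from sooty mangabeys, a kind of monkey, answer inactivated virus with a short pulse of interferon. Staining detects only what is held inside after secretion is blocked. Apply the block at eight hours instead of two, and much of the pulse has gone.

Each signal has come and gone before it is captured. Now try this problem.

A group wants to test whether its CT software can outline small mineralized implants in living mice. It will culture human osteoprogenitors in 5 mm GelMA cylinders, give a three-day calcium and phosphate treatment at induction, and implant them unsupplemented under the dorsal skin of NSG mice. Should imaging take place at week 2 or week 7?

A lone reading long after the start is vulnerable to anything that removes the signal meanwhile. Match the parts:

- The starting event is the dose, the virus or the implantation.
- The signal is heart protein, interferon or cultured mineral.
- The loss is by clearance, secretion or resorption.
- The false verdict is "no injury", "no response" or "the software cannot find implants".

The parallels give no timetable for mineral. That comes from sparse observations of these gels: lacking an osteoinductive factor, their mineral is detectable in weeks 1–3 and can disappear after about week 5, for reasons not established.

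Choose week 2. Confirm visibility by CT before implanting, and complete histological confirmation by week 3. Unlike the two blood signals, this one is a target you may want to prolong. If week 7 is unavoidable, add BMP-2 at implantation.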